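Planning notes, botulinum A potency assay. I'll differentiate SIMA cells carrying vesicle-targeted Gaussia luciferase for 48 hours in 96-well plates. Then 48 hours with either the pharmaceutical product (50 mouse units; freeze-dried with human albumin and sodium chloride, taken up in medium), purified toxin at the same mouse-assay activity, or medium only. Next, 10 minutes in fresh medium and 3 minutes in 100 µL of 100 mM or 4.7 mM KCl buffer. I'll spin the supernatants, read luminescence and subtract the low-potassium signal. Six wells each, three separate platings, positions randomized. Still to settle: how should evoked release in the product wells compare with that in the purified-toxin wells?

Both preparations supply type A toxin, which cleaves SNAP-25 and blocks calcium-triggered vesicle fusion. Matching mouse units should roughly match the active dose, and any complexing proteins dissociate at the pH of the medium.

Could the additives suppress release themselves? A typical formulation carries roughly 0.25 mg albumin and 0.45 mg sodium chloride per 50 units. Even in just 200 µL, that adds only about 1 mg/mL albumin, less than 10% serum supplies, and about 40 mM salt, a moderate osmotic load to which cultured cells generally adapt over two days. Neither blocks exocytosis specifically. Both are removed by the fresh medium and buffer changes, so they are absent during stimulation and reading, whereas SNAP-25 cleavage persists. Subtracting the low-potassium signal also removes any shift in basal leakage. The additives are unlikely to contribute appreciably to the inhibition.

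Medium-only wells should give the largest evoked signal. Product and purified-toxin wells should both fall below that by about the same amount, within well-to-well scatter and the imprecision of mouse-unit assignments.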